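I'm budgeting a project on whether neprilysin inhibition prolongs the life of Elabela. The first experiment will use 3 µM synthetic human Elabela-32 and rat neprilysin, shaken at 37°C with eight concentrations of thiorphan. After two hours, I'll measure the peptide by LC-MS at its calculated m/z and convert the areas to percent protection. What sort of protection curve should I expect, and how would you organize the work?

Expect no meaningful curve for protection from cleavage, because rat neprilysin does not detectably cut Elabela-32 over that period. Your signal may still fall by nearly half. The peptide oxidizes in this incubation, gaining 16 Da per oxygen and leaving your mass window while remaining full length. Your calculation would treat that loss as proteolysis available to be inhibited.

Start with the uninhibited reaction. Take full scans at zero and two hours, looking for fragments and for full-length ions shifted by 16/z per oxygen, where z is the charge. Then, in every aliquot, add the oxidized and unmodified areas, divide by an internal standard's area, and express the result relative to time zero. Subtracting an enzyme-free well is no safe substitute, since it is unsettled whether the oxidation depends on the enzyme preparation.

The sum assumes similar signals per mole. If it drifts as oxidation rises and no fragments appear, try calibrating with an oxidized standard first. Pay for the thiorphan series only if the uninhibited total falls while fragments grow.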